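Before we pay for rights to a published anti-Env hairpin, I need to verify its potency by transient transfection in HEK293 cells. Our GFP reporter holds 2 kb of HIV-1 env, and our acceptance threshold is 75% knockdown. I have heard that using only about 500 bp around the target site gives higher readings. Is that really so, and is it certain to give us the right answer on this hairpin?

Yes, it is so. In your system, most Env hairpins give greater knockdown on a short fragment than on an insert the size of yours. The gain averages about 15 percentage points, easily enough to decide whether a good hairpin clears your threshold. The cause may be length, distance from GFP or the surrounding viral sequence, but shortening helps whichever it is.

It does not guarantee a pass for this hairpin, since some stay weak. A pass also needs confirming, because short reporters agree with the native transcript broadly and not in every case.

Clone a 425–650 bp env fragment containing the site just after the GFP stop codon. Cotransfect it with the hairpin and an untargeted red reporter, alongside empty-vector and non-targeting controls, in three separate transfections. At 48 hours, measure green over red by flow cytometry and calculate the reduction relative to empty vector, checking that red stays near its control level.

Do not turn the licence down on a 2 kb result. Proceed if the hairpin exceeds 75% on the fragment and then suppresses the native transcript.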